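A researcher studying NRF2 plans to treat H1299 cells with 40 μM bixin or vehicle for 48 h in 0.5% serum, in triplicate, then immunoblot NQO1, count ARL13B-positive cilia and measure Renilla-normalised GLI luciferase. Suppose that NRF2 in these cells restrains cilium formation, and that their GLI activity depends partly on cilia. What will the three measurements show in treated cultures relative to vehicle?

Bixin activates NRF2 by interfering with its KEAP1-dependent degradation, allowing it to accumulate and switch on antioxidant response genes such as NQO1. H1299 cells have functional KEAP1, so there is room for this induction. Low serum encourages cilium formation, ARL13B marks the cilia, and the GLI reporter measures hedgehog pathway output, which here depends partly on those cilia.

Two days of bixin could conceivably affect cilia or the reporter through toxicity or another target. However, 40 μM is an ordinary working concentration for this fairly mild carotenoid. Cilia are scored among the cells present, and Renilla normalisation largely corrects for cell loss and general changes in expression. To overturn the prediction, a side effect would have to promote cilia or GLI activity strongly enough to cancel the action of NRF2, and nothing here suggests that it would.

Relative to vehicle, treated cultures should therefore show a stronger NQO1 band, a lower percentage of ciliated cells and lower normalised GLI luciferase activity. The rise in NQO1 reports NRF2 activation, the extra NRF2 activity restrains cilium formation, and having fewer cilia reduces signalling to GLI. The reporter should fall only part of the way to background, because some cells will retain cilia and some GLI activity does not require them.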